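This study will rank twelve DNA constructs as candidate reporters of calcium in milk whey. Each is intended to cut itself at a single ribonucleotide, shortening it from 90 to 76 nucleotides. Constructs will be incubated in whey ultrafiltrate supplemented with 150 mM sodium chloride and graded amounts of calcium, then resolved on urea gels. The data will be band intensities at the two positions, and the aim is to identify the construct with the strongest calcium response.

Cleavage will be calculated as product intensity divided by product plus precursor, but only after labels on opposite sides of the site are shown to separate. Position alone is insufficient, because carried-over cations can fold uncut guanine-rich strands into forms that survive urea and migrate as product. Fast bands retaining both labels will count as intact.

Every sample will receive twofold excess EDTA over divalent metals, ethanol precipitation, and a 70% ethanol wash. Pellets will be dissolved in 7 M urea with EDTA and no added salt, held at 90 °C for five minutes, and loaded before they cool.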